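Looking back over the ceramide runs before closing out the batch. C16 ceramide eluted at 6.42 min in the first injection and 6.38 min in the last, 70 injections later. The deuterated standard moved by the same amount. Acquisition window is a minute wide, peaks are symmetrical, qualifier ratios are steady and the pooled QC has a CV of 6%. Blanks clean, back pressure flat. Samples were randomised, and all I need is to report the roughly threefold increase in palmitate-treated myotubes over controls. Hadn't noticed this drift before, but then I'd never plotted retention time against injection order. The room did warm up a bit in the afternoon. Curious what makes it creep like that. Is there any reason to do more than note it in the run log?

No, a note in the run log is enough. The shift is 0.04 min, or 2.4 seconds, which is about 0.6% over 70 injections and ordinary for an LC run. The deuterated standard moved with the analyte, the qualifier ratios held and the peak stayed comfortably inside the window, so I have no reason to doubt its identity or integration. With a pooled QC CV of 6% and randomised injection order, the drift can't account for a threefold difference between groups.

The warmer room is the likeliest cause. In reversed-phase separations, retention typically falls by around 1 to 2% per degree in isocratic runs, and less in gradients, so a very small change at the column would do it. Even with a column oven, the incoming solvent can carry a little of the room's temperature with it. Flat back pressure is compatible with that, since such a small viscosity change would be easy to miss.

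Slight changes in mobile phase composition as the bottles stand, or gradual conditioning of the column by the lipid extracts, can produce the same creep. Temperature drift tends to reverse when the room cools, a solvent effect resets with fresh bottles, and a column effect persists. I can see which it was from the first QC of the next batch, without any extra injections. It would only deserve attention if it accumulated enough to bring the peak near the edge of the window, or came with poorer peak shape or QC precision.

For the log, I'll write: "C16 ceramide retention time moved from 6.42 to 6.38 min over 70 injections, matched by the internal standard, possibly from afternoon warming. Peak shape, qualifier ratios and pressure were stable, blanks were clean and pooled QC CV was 6%. No action required." Then I can close the batch and report the increase.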